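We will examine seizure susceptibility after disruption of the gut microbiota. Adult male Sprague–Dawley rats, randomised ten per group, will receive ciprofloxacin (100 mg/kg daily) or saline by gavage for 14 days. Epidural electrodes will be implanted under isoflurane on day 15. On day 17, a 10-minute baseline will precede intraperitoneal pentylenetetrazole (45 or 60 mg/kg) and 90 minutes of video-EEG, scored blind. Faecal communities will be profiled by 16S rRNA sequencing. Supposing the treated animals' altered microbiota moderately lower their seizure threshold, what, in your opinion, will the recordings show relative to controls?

Let's draw the timeline, because ciprofloxacin can itself promote seizures by antagonising GABA-A receptors, the same system pentylenetetrazole acts on. The last dose is on day 14 and the challenge is about 72 hours later. The half-life in rats is a few hours, so even allowing a generous six hours, we have twelve half-lives and less than a thousandth remaining. Brain penetration is limited to begin with, and direct convulsant effects need high concentrations. The drug would have to persist in brain for days to matter, which is unlikely with normal kidneys.

Could that gap let the microbiota recover instead? Some regrowth will begin, but communities disrupted for two weeks generally take weeks to recover, and faeces collected on day 17 will show their state at testing.

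We also need room to see a difference. At 60 mg/kg, many controls will probably have generalised seizures, compressing differences in incidence and maximum score. However, latency can still shorten, and 45 mg/kg leaves more headroom.

So we expect the treated rats to reach their first spikes, myoclonic jerks and generalised seizures sooner, with more epileptiform activity and somewhat longer or more severe seizures. Differences in incidence and severity should be clearest at 45 mg/kg, while 60 mg/kg should mainly show shorter latencies. The baseline recordings will probably look alike, since a moderately lower threshold need not produce spontaneous seizures. Residual ciprofloxacin is unlikely to contribute appreciably to that pattern.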